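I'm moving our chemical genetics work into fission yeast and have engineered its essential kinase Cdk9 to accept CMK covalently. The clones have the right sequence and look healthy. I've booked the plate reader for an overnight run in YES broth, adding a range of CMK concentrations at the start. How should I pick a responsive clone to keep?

Base your choice on colony growth on agar. In budding yeast, inhibition after one liquid dose can ease within roughly one division, so an overnight curve could make you discard a good clone. Plates can keep growth blocked for days. The suspected reason is that sparse cells have enough drug around them to capture newly made kinase.

1. Cool molten YES agar and add 10 mM CMK at 1:1,000, giving 10 µM. Make control plates with 0.1% DMSO.
2. Equalize the densities of clones and parent, then spot threefold dilutions down to single colonies.
3. Grow at 30°C until control colonies are clear.
4. Keep clones that grow on DMSO but poorly on CMK, provided the parent tolerates both. Titrate the drug if the difference is unclear.
5. Confirm by blotting a substrate before and 15 minutes after adding 20 µM CMK in broth. For longer treatments, try redosing every 20–30 minutes.

Even budding yeast results vary between labs, and your species may differ. Use your booking to compare formats, and extend the blots through one cell cycle.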